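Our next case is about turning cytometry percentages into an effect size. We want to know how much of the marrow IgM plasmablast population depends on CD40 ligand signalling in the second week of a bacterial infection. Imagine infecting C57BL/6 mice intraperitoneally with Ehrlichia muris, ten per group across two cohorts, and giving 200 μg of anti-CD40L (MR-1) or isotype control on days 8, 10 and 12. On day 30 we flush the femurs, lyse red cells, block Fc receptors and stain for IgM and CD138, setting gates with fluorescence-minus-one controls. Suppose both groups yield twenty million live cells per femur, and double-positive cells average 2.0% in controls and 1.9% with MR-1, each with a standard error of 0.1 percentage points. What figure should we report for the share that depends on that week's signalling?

I first want to know whether these percentages can stand in for cell numbers, since a change in marrow cellularity could hide a real loss. Both groups yield twenty million live cells, so they can: there are 400,000 IgM-positive, CD138-positive cells per femur in controls and 380,000 with MR-1.

Could the difference be small simply because the antibody failed to block? For a largely dependent population to fall by only a twentieth, blockade would have to fail almost completely. Three 200 μg doses two days apart are a conventional, effective regimen for MR-1, so I think that unlikely. The result is also biologically reasonable, because E. muris drives a strong IgM plasmablast response that can arise without CD4 T cell help. Reduced antigen-specific IgG would corroborate the antibody's activity, but I would not withhold the estimate for want of it.

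I also wonder whether the population could have fallen and recovered by day 30. That would require nearly complete replacement after blockade wore off. MR-1 persists well beyond the last injection, leaving limited time for this, so I have no good reason to favour a hidden rebound. Its persistence does mean that the blocked interval extends beyond the second week, but a longer blockade with so little effect hardly suggests that the week itself was essential.

The estimated dependent share is then 1 − 1.9/2.0, or 5%. The standard error of the difference is about 0.14 percentage points, which is about 7% of the control value, giving a rough 95% interval of −10% to 20%.

I would report an estimated 5% reduction, indistinguishable from zero, with that interval. The day 30 marrow IgM plasmablast population shows no detectable dependence on second-week CD40 ligand signalling, and the data argue against a dependent share much above one fifth.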